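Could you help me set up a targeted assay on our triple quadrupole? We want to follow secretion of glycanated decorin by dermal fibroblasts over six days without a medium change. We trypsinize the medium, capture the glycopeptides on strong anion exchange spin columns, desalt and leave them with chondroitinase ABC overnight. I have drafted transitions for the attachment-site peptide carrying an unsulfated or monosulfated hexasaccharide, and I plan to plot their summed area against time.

Those transitions track secretion only if digestion is equally complete each day. Dying cells release nucleic acids, which bind your columns and inhibit chondroitinase. Much of the peptide can then retain an octasaccharide and fall outside your precursor windows, potentially flattening the curve.

1. Add a benzonase digestion after desalting. Use 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2, for two hours at 37 °C.
2. Inactivate by heating, wash on an ultrafilter that retains the intact glycopeptides, and only afterward add the lyase.
3. Keep your transitions, and add precursors shifted by 379.1115/z and 459.0683/z, where z is the charge. These cover one more disaccharide without and with sulfate. During development, scout for up to four extra disaccharides, since unmonitored forms cannot be recovered later.
4. Split an early and a late sample, and process each with and without benzonase. The size of the effect in tryptic preparations is uncertain and probably depends on contaminant load and enzyme dose.

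Run the full series when hexasaccharides dominate similarly at both ends.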